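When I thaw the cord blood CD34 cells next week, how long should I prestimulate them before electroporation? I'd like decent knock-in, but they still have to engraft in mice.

I'd prestimulate for about 48 hours. HDR needs cycling cells, and the most primitive cord blood cells are slow to leave quiescence, while longer culture progressively costs engraftment.

1. Thaw into SFEM II at about 250,000 cells/mL with SCF, FLT3L and TPO at 100 ng/mL each. Add 35 nM UM171, with or without 0.75 to 1 µM SR1, to help preserve stem cells.
2. At 48 hours, electroporate with RNP made from a chemically modified synthetic guide. On a Lonza 4D, P3 buffer with DZ-100 or EO-100 is a common starting point.
3. If using AAV6, add it within 15 minutes at the lowest effective dose and wash it out by 24 hours, since excess vector hurts engraftment. An ssODN goes in with the RNP.
4. Transplant about 24 hours after editing, aiming for 100,000 to 300,000 live cells per conditioned NSG mouse. Include mock-electroporated cells cultured for the same time.

Shorten to 24 hours if engraftment matters most and you can accept less knock-in. I'd only go to 72 hours if knock-in proves inadequate. If grafts are poor with AAV6, adding GSE56 mRNA to transiently inhibit p53 can help.

Keep some cells to measure input knock-in, ideally in the CD34+CD90+CD45RA- fraction, because bulk values usually overestimate what you'll see at 16 weeks.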